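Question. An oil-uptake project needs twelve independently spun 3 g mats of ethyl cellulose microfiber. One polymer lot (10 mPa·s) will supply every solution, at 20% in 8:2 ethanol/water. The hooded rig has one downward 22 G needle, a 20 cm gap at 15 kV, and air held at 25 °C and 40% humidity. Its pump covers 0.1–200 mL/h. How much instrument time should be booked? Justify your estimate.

Model answer. Changing weather often undermines replicate mats, but temperature and humidity are controlled here. The estimate depends instead on an unstated operating speed, which it is tempting to fill in from convention. Conventional ceilings mark where instability begins, and say nothing about whether stability returns further on, once the balance of competing rates has shifted.

At the usual 1 mL/h, output is about 0.2 g/h, so 36 g would take 180 hours. Worse clogging near 10 mL/h would appear to confirm that schedule, and replicates might be cut needlessly.

This formulation in fact recovers at 100–150 mL/h, probably because liquid passes through the tip too quickly to dry there. The cone draws back inside the needle, and a steady jet deposits bead-free, porous microfibers of better uniformity. At 150 mL/h, expect about 25 g/h, which means seven or eight minutes per mat and roughly ninety minutes altogether.

Book two half-days. In the first, collect for ten minutes each at 1, 10, 30, 60, 100 and 150 mL/h, regardless of poor jetting midway. Confirm output by vacuum-dried mass, and fiber quality by electron microscopy. In the second, spin all twelve mats at the fastest rate that proves reliably steady and bead-free.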